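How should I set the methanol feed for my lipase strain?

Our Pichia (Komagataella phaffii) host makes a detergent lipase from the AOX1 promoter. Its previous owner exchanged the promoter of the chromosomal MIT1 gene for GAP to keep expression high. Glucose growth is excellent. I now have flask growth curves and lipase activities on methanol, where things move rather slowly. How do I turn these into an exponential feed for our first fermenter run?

Check the host before fitting a feed, because your curves probably reflect a shortage of Mit1. GAP sounds generous, but its output can drop on methanol just when native MIT1 would surge. With only one GAP-driven copy, expect weaker AOX1 and DAS expression, slower growth, and delayed formaldehyde removal. Your lipase promoter needs the same activator.

Compare strains carrying one and two verified copies, perhaps also three, with a deletion complemented under the native promoter. Measure MIT1, AOX1, DAS, and FLD1 RNA before transfer to methanol and hourly for four hours. Normalize to ACT1 and calibrate everything to the glucose-grown control. Don't stop at one hour, when a GAP strain can still look better.

Follow growth and supernatant formaldehyde for several days, using the Nash assay. A passing peak is normal, but lingering formaldehyde suggests imbalance, although it is not proven to cause the slow growth.

Take the fewest copies that match control growth and clearance, and fit your feed to that strain. Two can restore growth without restoring the response to methanol concentration, so keep the native promoter if you intend to tune expression through methanol level. The evidence is limited to batch cultures, so confirm your choice in the fermenter.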